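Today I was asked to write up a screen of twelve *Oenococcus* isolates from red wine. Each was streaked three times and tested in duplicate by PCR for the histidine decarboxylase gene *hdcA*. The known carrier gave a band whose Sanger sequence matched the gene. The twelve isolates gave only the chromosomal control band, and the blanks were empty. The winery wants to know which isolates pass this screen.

Do I need copies per genome here? I would if I were calling an isolate a carrier from its band, because traces of template can outlast restreaking and still sequence correctly. However, none of these isolates gave a target band. Stray template adds positives, so it cannot explain this result. The chromosomal bands show that the extracts amplify, and the known carrier shows that the target assay works. I will pass all twelve, recording that *hdcA* was not detected with these primers, and order no qPCR.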